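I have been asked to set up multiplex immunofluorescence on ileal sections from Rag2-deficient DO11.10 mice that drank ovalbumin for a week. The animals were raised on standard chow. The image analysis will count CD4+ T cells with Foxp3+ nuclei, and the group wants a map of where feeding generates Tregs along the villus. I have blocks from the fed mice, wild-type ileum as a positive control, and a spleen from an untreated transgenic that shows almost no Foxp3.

My only untreated transgenic tissue is spleen, yet the map is of ileum. Without any ovalbumin, this strain can have a higher intestinal Foxp3+ percentage than wild type, despite essentially no thymic and very few splenic Tregs. Cross-reactive food or microbial antigen probably converts cells locally, so I could be mapping Tregs that were already there.

Above all, I need ileum from untreated littermates on the same chow, stained alongside the fed samples. I will score epithelium and lamina propria separately, recording both the Foxp3+ fraction of CD4+ T cells and cells per square millimeter. Only the increase over those controls can be credited to feeding.

If untreated sections are positive, I will confirm the transgenic receptor by flow cytometry, examine the thymus, and request mice raised on purified casein diet, which should reduce the population without removing it. Adding Helios would not help, because background cells can resemble thymic Tregs by Helios, Neuropilin-1 and even DNA demethylation.

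The evidence is limited and laboratories disagree, so our own untreated sections must decide this.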